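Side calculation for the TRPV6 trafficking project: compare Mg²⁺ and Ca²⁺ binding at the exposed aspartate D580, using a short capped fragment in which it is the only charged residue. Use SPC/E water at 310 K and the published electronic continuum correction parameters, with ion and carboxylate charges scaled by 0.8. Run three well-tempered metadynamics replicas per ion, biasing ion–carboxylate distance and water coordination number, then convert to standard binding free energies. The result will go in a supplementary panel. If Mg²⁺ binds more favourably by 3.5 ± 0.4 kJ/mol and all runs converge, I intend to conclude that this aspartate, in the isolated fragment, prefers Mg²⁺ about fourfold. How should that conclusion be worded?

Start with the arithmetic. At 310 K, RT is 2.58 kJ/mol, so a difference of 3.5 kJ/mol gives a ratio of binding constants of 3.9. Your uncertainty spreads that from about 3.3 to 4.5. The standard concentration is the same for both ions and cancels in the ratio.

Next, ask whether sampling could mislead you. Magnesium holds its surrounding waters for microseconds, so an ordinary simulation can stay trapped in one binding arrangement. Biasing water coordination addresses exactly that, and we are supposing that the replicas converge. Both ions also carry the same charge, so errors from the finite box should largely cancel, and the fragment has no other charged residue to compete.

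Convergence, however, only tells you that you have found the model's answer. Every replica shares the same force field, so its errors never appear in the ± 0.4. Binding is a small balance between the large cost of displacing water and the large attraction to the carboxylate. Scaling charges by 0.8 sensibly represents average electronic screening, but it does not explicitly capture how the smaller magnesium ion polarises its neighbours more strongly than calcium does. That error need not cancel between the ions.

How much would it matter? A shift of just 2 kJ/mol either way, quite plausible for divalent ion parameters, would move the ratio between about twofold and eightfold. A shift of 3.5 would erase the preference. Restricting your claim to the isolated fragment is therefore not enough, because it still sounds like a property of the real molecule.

What in this fragment could actually select magnesium? It has no organised pocket, just one carboxylate in water, much like acetate. Measured acetate affinities for the two ions overlap broadly, so the parameters are a likelier source of the gap than anything special about D580. Running both ions with acetate is a small calculation that would show how much preference is built in.

Reasoning takes you as far as that suspicion. The rest rests on limited experimental evidence and could not be predicted here: a shared factor of 0.8 tends to leave calcium about 3 kJ/mol too weakly bound, while magnesium comes out acceptably. Subtract a bias of that size and nothing resolvable remains. Even calling the result a model prediction would risk leaving readers with a false preference.

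Word it this way: "No Mg²⁺ preference can be assigned to the isolated D580 fragment; the calculated gap probably arises from Ca²⁺ underbinding under uniform charge scaling." Show the acetate baseline beside it, and reconsider selectivity only if the fragment clearly exceeds that baseline.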